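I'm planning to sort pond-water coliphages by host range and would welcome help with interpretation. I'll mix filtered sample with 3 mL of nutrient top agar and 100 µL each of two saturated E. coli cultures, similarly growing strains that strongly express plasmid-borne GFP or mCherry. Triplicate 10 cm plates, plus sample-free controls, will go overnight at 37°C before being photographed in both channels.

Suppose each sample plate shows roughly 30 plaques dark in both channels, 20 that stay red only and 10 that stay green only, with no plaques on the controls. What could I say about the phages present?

Each channel reports fluorescent protein accumulated where that strain has grown. A phage that kills only the GFP strain leaves a red patch, one that kills only the mCherry strain leaves a green patch, and one that kills both leaves a dark hole. Without phages, both colours would be continuous, as on the controls. Dissolved inhibitors mixed into the agar would not give discrete plaques, and protein released by lysis should hide little, since cells killed early make far less than the overnight lawn.

One concern is that an underrepresented strain could give a lawn too faint or grainy to score. However, 100 µL of saturated culture supplies roughly a hundred million cells or more, over ten thousand per square millimetre. Even a severalfold imbalance would leave a continuous lawn at plaque scale. These strains grow similarly and express strongly, and finding both coloured classes shows that both lawns are readable.

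Dark plaques could also arise where two strain-specific plaques overlap. If no phage infected both hosts, though, darkness would appear only in occasional intersections with coloured crescents on either side. Thirty coloured plaques, assuming diameters of roughly 2 to 3 mm, cover only about 2 to 4% of the plate, so chance overlap cannot explain thirty fully dark ones.

The straightforward reading therefore holds. About half of the plaque-forming units detected lyse both strains, about a third (red only) form plaques on just the GFP strain, and about a sixth (green only) on just the mCherry strain. The sample contains at least three host-range phenotypes under these conditions. The proportions describe infectious particles rather than numbers of distinct phage types, and lysing both strains does not establish a broad range beyond this pair. Representative plaques can be picked, purified and spotted on each strain separately to confirm the isolates.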